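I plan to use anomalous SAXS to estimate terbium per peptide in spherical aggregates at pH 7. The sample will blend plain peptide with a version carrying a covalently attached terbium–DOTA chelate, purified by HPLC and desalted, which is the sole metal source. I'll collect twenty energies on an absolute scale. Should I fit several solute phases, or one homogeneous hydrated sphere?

**Best answer:** You are turning an element's entire signal into a bound amount, which overcounts whenever another pool contributes. Dye measurements on virus-like particles suffer this way when co-purified vesicles carry most of the label. For peptides aggregated in excess lanthanide chloride, the second pool is probably accumulated salt. A homogeneous fit can then run about tenfold high despite background subtraction, so one models the salt separately and reports only the peptide phase's ratio.

That requires unbound metal, however. All your terbium arrives attached to purified peptide, and DOTA doesn't appreciably release it at neutral pH. There is no lanthanide salt to accumulate. Subtract your buffer, fit the homogeneous sphere, and report its terbium-to-peptide ratio.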